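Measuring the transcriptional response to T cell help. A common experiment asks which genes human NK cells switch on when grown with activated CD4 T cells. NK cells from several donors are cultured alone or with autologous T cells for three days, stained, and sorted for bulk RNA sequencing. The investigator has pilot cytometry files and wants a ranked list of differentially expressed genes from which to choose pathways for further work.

The gene list depends on which cells enter the collection tube. During contact, NK cells can acquire T cell CD3 and become dimly CD4-positive. A CD3-negative sort therefore probably removes the very cells that received help, weakening expression differences in a way that deeper sequencing cannot repair.

Label NK cells with CFSE before culture in both conditions. At harvest, disperse conjugates with EDTA and sort live, dye-positive singlets with NK markers, allowing for dye dilution. Retain cells negative or dim for CD3 and CD4, and reject those as bright as T cells from the same well. Cutoffs taken from NK-only controls are too strict.

Judge purity by the label or NK markers, aiming for at least 95–98%, with under about 0.5% T cells or conjugates. The expression bias is a reasoned expectation that needs checking, so also collect a separate CD3-dim fraction and compare it with CD3-negative NK cells. Confirm single cells by microscopy, and compare CD5, CD4 and CD40LG transcripts with sorted T cells. Borrowed protein should bring little T cell RNA.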